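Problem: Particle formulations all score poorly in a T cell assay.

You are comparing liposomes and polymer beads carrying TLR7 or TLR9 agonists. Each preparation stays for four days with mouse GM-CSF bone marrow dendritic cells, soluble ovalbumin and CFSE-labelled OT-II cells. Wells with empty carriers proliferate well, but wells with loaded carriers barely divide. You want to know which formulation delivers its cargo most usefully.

Likely cause: Successful delivery can itself lower the readout. The agonists induce nitric oxide and prostaglandin E2, which stop T cell division and can cause death. Both must be blocked. Expect little from NO synthase inhibition, a modest gain from cyclooxygenase inhibition, and much more from the two together.

Procedure:

1. Seed 48-well plates with 1×10^5 dendritic cells and 5×10^5 labelled T cells per well.
2. Test vehicle, free agonist, empty carriers and loaded carriers, each with and without 25 μg/ml ovalbumin. Carriers may change the biology, so these controls are necessary.
3. From the start, run every condition with solvent, 40 μM L-NMMA, 10 μM indomethacin, or both inhibitors.
4. Include a drug-free series with 0.1 μM cognate peptide, which can separate preparations that all extinguish the protein response.
5. Sample supernatants on days three to four for PGE2 and IFN-γ by ELISA and nitrite by Griess assay.
6. Read CFSE dilution, live counts and CD4 death on day four. If rescue is partial, titrate the inhibitors against the remaining nitrite and PGE2.
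7. Divide each response by the antigen-only response under the same drug treatment.

Interpretation: Give each formulation a stimulation score from the doubly blocked wells and a suppression profile from the uninhibited wells, including death and mediators. The highest rescued score need not mark the best adjuvant. Lower suppression, NO and PGE2 may be the better guide, but that rests on sparse correlative evidence and needs validating for particles.

Verification: Inhibitor effects vary with time and precursor number, so also grow 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium. Add congenic reference cells at harvest and calculate T cell number as (target events ÷ reference events) × reference cells added. Confirm the order in mice near day eleven, as day four may show no difference. Use the inhibitors only as assay tools.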